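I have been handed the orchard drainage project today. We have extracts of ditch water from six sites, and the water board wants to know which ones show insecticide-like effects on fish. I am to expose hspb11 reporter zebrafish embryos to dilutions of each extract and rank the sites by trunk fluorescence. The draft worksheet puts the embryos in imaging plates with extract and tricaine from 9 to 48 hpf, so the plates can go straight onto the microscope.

What would actually make these embryos glow? Acetylcholinesterase inhibitors and sodium channel activators overexcite muscle, and the reporter appears to follow that overactivity. Tricaine blocks the induction. I can expect about threefold at best, and the worksheet would flatten that to nothing, making a contaminated ditch look clean. The anesthetic has to wait until imaging.

First I will set up four groups of 20–30 embryos: a known acetylcholinesterase inhibitor and vehicle, each with and without about 640 μM tricaine. Extracts will get the same layout. The freely moving pair measures induction, while the anesthetized pair tests whether it needs activity.

I will keep the 9 to 48 hpf exposure, using wells roomy enough for tail movement, and look for increased twitching. If that is hard to judge, a muscle calcium indicator in unanesthetized embryos could reveal larger or more frequent spikes.

At 48 hpf I will immobilize the moving groups, lay all embryos on their sides, and measure muscle and notochord together. Fold induction is the exposed mean divided by the vehicle mean under matching anesthesia. An activity-driven response should exceed one without tricaine and sit near one with it.

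For ranking, I will find the lowest extract concentration reaching 1.5-fold, provided that clears control variability, and compare it with the lethal range. My fit must allow the signal to fall again at high doses.

Damage needs its own measurement, so I will examine birefringence under polarized light, bearing in mind that long tricaine exposure lowers it without inducing the reporter.

I cannot call a dark sample harmless, because substances that impair movement without overexciting muscle may be missed. I also don't know how well this works for mixtures, so I will include a spiked extract. Any firm claim about mechanism would need a second way of paralyzing the embryos.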